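A marker is known to be exclusive only among the alternatives examined, and a new setting supplies others. Genes used to identify a bacterial bile acid pathway illustrate this. In stool from people with short bowel syndrome, several are common even without the pathway's products, probably because other bacteria contribute related genes.

Likewise, the genetic switch Aldh1l1-CreERT2, used to delete genes in mouse astrocytes, also operates in the Schwann cells of tongue nerves. Those nerves are easily assumed untouched. In each case, the named population receives credit for something another supplied.

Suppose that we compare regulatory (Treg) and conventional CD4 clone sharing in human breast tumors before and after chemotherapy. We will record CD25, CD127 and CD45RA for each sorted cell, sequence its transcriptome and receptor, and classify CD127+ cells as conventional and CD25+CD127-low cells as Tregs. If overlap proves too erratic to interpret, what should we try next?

Before recruiting more patients, question the classification. CD127 is our diagnostic gene or astrocyte switch, and its reputation comes from blood. A Treg-like population carrying it would add overlap wherever abundant, so changes in composition could masquerade as changing relations between lineages.

The small body of breast tumor evidence points to CD25+CD127+ cells. They can resemble activated Tregs and are involved in much of the sharing, so counting them as conventional can inflate overlap. Whether they explain the erratic values needs testing.

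Use the stored staining to regroup cells as CD25-negative, CD25+CD127-low or CD25+CD127+. Within each sample, check whether double-positive cells express more FOXP3, CCR8, LAYN and CTLA4 than CD25-negative cells. Recalculate all three pairwise similarities, and compare each separately before and after treatment.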